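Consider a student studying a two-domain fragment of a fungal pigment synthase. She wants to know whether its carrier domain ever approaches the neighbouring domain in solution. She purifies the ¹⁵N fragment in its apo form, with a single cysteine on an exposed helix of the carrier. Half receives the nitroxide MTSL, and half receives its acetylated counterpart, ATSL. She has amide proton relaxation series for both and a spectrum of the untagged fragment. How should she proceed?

Begin by asking what the label is attached to. A diamagnetic reference has to sample the same conformations as the paramagnetic protein. With carrier proteins, that can fail when the label hangs from the end of the phosphopantetheine arm. Exchanging MTSL for ATSL can then restrain the arm in two long-lived states, so that informative peaks appear twice although there is only one chemical species. The evidence for this is narrow, but for a labelled arm it is good reason to make the reference by reducing the MTSL sample with ascorbate.

Now, our student's protein is apo. It has no arm to restrain, and her label is on a conventional surface site. She can use the ATSL sample just as she intended.

She overlays its spectrum on that of the untagged fragment, as anyone should after labelling, looking for single peaks near their original positions. She then fits the decays and computes Γ₂ = R₂(MTSL) − R₂(ATSL) for each amide. A patch of enhanced relaxation on the neighbouring domain would point to where the label approaches, even briefly.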